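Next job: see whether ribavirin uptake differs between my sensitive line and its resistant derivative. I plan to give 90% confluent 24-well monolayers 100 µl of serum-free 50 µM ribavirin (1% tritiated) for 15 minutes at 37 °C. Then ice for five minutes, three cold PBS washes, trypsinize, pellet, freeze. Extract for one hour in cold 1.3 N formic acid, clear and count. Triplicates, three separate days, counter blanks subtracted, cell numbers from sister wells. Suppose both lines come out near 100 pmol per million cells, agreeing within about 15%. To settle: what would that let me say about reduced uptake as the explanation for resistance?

Let's start with what the counter sees, which is any tritium in the pellet extract, whether it is ribavirin, its phosphates or leftover medium. We add 5 nmol per well. With roughly 250,000 cells, our result corresponds to 25 pmol per well, or 0.5% of the input.

Could cells with no transport give that? We would need the equivalent of half a microlitre of undiluted labelling medium to reach the extract, and counter blanks would not correct for it. But even if each wash left a tenth behind, three washes would leave about 5 pmol, and trypsinizing and pelleting would discard most of that. Ribavirin is also very polar, with little tendency to stick to membranes. Cells unable to import it should therefore read far below our value. A brief ice-cold exposure would measure that floor, but background is an unlikely explanation.

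Next we ask whether equal totals could hide unequal transport. Taking roughly 1 to 2 µl of water per million cells, we have 50 to 100 µM inside, comparable to the medium. Some free drug will escape during handling, while phosphorylated drug stays trapped. We are therefore measuring retained accumulation, and a modest difference in initial transport rate could be hidden by fifteen minutes. However, a defect severe enough to starve the cells of drug should lower this number, and a transporter that keeps up within minutes is unlikely to limit a treatment lasting many hours.

So we can say that the lines accumulate similar amounts of ribavirin at 50 µM over fifteen minutes, and that substantially reduced uptake is unlikely to explain the resistance, provided they are similar in size. We should not claim identical transporter kinetics or equal active triphosphate. We would look next at longer-term phosphate accumulation, GTP depletion and downstream responses.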